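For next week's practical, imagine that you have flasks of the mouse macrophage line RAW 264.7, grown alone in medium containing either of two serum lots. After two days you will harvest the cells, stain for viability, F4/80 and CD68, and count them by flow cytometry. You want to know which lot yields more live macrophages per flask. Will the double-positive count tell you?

The detail an immunologist would seize on is that these flasks hold a single cell line. They have no blood supply, so no second population can be recruited into them.

Why would she care? She is thinking of tissue such as vaccinia-infected mouse ear skin. There, with at least one strain of the virus, Ly6G+ cells show F4/80, CD68 and Csf1r reporter signals on day 5, as the monocytes beside them do. Even the microscope misleads you, because preparations enriched for those cells look mostly mononuclear. If you called everything with those features a macrophage, you would merge two populations that accumulate at different times. In that tissue you stain for Ly6G and Ly6C and give each population its own count.

Now return to our flasks. You knew what the cells were when you seeded them, and changing the serum cannot bring in an infiltrate. Extra antibodies would have nothing to separate. So gate live singlets, set your thresholds with the usual staining controls, and choose the serum lot by the number of F4/80+CD68+ cells across replicate flasks.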